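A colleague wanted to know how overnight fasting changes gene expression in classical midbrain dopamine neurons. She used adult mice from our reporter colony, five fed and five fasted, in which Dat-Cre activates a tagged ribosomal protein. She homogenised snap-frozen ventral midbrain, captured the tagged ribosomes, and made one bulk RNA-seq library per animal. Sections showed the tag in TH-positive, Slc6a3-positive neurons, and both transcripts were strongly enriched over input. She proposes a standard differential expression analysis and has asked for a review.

The proposed analysis is appropriate.

A bulk dopamine profile deserves suspicion when it comes from adult cells dissociated and sorted on Pitx3-eGFP alone. That reporter includes neurons with little dopamine transporter, about half of which are not dopaminergic, and isolation can turn this minority into most of the sample. Such work needs another identity criterion and a comparison of sorted proportions with intact tissue.

Her RNA, however, came from Dat-Cre-tagged ribosomes in frozen tissue. Pitx3 played no part in selecting it, and no neuron had to survive digestion or a sorter to contribute. Her sections also confirm that the tag is in the intended cells. She has no reason to add another reporter or calculate cell recovery weights, and can proceed in the ordinary way.

1. Check library complexity, mapping rates and sample identities. Confirm that glial transcripts are depleted relative to input to a similar degree across animals, since ribosome capture always carries some background.

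2. Build a table of raw gene counts with one column per mouse, and remove genes with too few reads to test.

3. Normalise the libraries and inspect a principal component plot for outliers or an effect of preparation day.

4. Fit a negative binomial model with feeding condition as the factor of interest. Include preparation batch if both conditions were processed across several batches.

5. Report fold changes with their uncertainty, controlling the false discovery rate. Check leading hits against the input so that abundant background transcripts are not overinterpreted.

6. Describe the result as a change in ribosome-associated RNA from Dat-Cre-labelled midbrain neurons. That wording matches her interest in classical dopamine neurons and makes no claim about subtypes that the driver misses.

No further samples are needed before she starts.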